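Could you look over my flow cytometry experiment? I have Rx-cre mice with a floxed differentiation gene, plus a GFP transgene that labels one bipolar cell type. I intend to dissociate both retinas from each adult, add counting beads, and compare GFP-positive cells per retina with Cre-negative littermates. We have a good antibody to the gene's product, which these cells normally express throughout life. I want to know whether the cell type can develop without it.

Find out where the gene is deleted before you dissociate anything. Rx-cre can give complete deletion nasally and a mosaic elsewhere. A whole-retina suspension blends these regions, so cells that kept the gene could make an absolute requirement look partial.

1. Mark each eye's orientation before enucleation and record its side.
2. Stain oriented wholemounts for the target protein. The nasal pattern is a qualitative observation from a single colony, so let your own staining set the boundaries, without consulting GFP cell numbers.
3. Dissect the fully deleted region into its own tube, and take matching pieces from controls. Measure their areas and compare bead-corrected counts per square millimetre. Report this result first, with the remaining retina listed separately.
4. Section the fellow eye nasotemporally through the optic nerve head and confirm the loss with an independent marker. A dorsoventral cut would bypass nasal tissue.
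5. Co-stain remaining GFP cells for the target. Positive cells escaped Cre, whereas negative cells show that this type can exist without the protein.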